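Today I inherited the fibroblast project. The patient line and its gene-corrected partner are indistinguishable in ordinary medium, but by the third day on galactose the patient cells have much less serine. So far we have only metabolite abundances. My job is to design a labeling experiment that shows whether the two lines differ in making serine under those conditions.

Must my tracer match the growth sugar? It need not, and galactose, like glutamine, is a poor way to get label into 3-phosphoglycerate. I will establish the phenotype on galactose, add a little concentrated [U-¹³C₆]glucose without changing the medium, and extract at 10 and 30 minutes. That should label the precursor well before the defect fades. If 3-phosphoglycerate M+3 fractions match, lower phosphoserine and serine fractions in the patient cells point to a downstream block. Since glucose might reverse some defects quickly, I will check pool sizes in unpulsed wells too.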